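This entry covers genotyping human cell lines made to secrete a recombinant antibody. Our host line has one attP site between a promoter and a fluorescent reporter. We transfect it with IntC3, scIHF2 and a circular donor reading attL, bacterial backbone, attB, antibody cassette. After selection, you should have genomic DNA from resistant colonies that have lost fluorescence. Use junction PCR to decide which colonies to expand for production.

A quick screen for attB junctions could reject every targeted colony. Given both donor sites, IntC3 tends to join attP to attL and bring in the entire plasmid.

1. Open the donor map at attL, because primer placement depends on it. Expect promoter, attP, backbone, unused attB, antibody cassette, attL, reporter.
2. Pair a pad promoter primer with a backbone primer, and a primer at the cassette's far end with a reporter primer. These span the likely junctions.
3. Run promoter-to-cassette and backbone-to-reporter reactions alongside them, since other routes remain possible. Whole-plasmid entry through attB gives both short products, whereas a backbone-free circle gives only the first.
4. Subclone positives, sequence both junctions and check internal order by PCR. Resistance and color do not prove targeting, so pick several times more colonies than you need.
5. Probe a Southern fragment reaching into the genomic flank, because junction PCR cannot count copies.

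The preference rests on limited evidence from one locus in one cell line. Record the route in each independent clone to see whether it holds in our host.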